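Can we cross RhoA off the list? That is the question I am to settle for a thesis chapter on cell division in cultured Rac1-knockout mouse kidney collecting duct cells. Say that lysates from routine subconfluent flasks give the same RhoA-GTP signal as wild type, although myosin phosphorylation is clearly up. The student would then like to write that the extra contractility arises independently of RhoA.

I couldn't approve that sentence. Normal RhoA with high phospho-myosin is just how this knockout reads without synchronization, yet once it is held in G2 with RO-3306, its RhoA activity is above wild type. Perhaps other phases drown out a small G2 population, or perhaps the arrest produces the difference. Neither possibility lets us dismiss RhoA from routine flasks.

Working backward from harvest, I need 45 hours for the G1/S samples: two 18-hour spells in 2 mM thymidine with 9 hours off between them. The G2 flasks go into 2 µM RO-3306 with 20 hours left. Untreated flasks run alongside, and each knockout sample is judged against wild type treated identically.

I'll harvest straight from the inhibitor, since released knockouts get to mitosis first. I also want sister wells showing matched DNA profiles and cyclin B1, with no extra phospho-histone H3 in the knockout. The nocodazole in our freezer won't do, because it holds cells in mitosis, where these mutants bleb and die more.

The paragraph waits until we have the G2 measurement.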